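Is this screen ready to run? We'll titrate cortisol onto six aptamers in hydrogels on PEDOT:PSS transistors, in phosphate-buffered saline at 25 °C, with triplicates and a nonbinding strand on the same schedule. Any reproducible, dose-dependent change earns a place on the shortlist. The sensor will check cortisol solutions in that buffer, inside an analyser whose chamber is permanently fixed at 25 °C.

Most people would ask about drift, but your nonbinding strand will reveal that.

I paused instead over judging candidates by a downstream effect, which real activity can fail to produce. An RNA-cutting Cas13d enzyme, for instance, can disturb many genes while passing a test for ribosomal RNA damage, possibly because it prefers other substrates. Your transistor probably needs a change in aptamer shape, and temperature can abolish or invert its response while cortisol still binds.

For that to cost you a useful sensor, however, there must be another temperature at which you could operate. Your analyser allows only one, and you are screening at it, in the right buffer. An aptamer that is silent there is no use to you, however well it binds. Run the screen as written.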